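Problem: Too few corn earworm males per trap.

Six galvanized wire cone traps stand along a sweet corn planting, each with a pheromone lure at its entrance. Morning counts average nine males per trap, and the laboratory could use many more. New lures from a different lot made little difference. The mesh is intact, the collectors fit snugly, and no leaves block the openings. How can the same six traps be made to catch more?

Likely cause: Gray wire is inconspicuous against a crop. Even at night, males seem to steer by brightness contrast as well as scent, so changing lures addresses only part of how they find a trap.

Remedy: Cover the outside of each cone and collector with white cheesecloth. Tie the two pieces separately so that the collector still comes off, and leave the entrance and funnel clear. Use the same weave and number of layers throughout. Yellow cloth also works well, but avoid green, gray and black. Renew the cloth when it gets dingy.

What to expect: Catches often rise by about half or nearly double, and occasionally increase severalfold. The evidence is limited and the variation is unexplained, so plan on a modest improvement.

Confirmation: Wrap three traps first and pair each with a bare one, using identical lures. Swap positions within pairs nightly. Divide each count by its pair's total for that night, and compare both shares and counts. If these traps also guide spraying, recalibrate any threshold that was set with bare traps.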